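If you studied TRC40, which carries membrane proteins in a greasy groove, you would assume that putting negative charges in the groove kills it. Anything still attached must bind elsewhere. But while ordinary passengers fall off, a few stay, possibly attracted by the charges, and you could misclassify real groove binders.

Speech researchers face something similar. They set software to erase the small variations that people hear in their own vowels, yet much remains, probably from imperfect tracking and filtering. If speakers keep correcting themselves, hearing looks irrelevant. No mechanism links these cases, only the habit of taking intended removal for actual removal.

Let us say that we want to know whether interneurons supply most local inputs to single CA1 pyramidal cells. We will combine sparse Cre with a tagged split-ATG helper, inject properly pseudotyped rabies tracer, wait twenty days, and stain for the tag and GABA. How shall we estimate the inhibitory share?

We are about to argue by elimination: one route is closed, so whatever arrives took the other. That fails whenever the closed route is slightly ajar. Our equivalent of the spoiled groove, or the erased variation, is the helper in cells lacking Cre. It probably leaks enough TVA receptor for direct tracer entry, without visible tag. Distant regions remain clean, but nearby false inputs can be as numerous as real ones. If they happen to be interneurons, we could invent inhibitory dominance.

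So run several no-Cre animals with the same batches, doses, coordinates, sampling and twenty-day wait. Subtract their background from local counts only. Then be severe: take the highest control count and suppose that every one of those cells was an interneuron. Imagine 24 interneurons among 40 local cells, and a highest control of 15. Your 60% becomes 9 of 25, or 36%. Report raw, control and corrected values, and claim dominance only if it withstands that subtraction.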